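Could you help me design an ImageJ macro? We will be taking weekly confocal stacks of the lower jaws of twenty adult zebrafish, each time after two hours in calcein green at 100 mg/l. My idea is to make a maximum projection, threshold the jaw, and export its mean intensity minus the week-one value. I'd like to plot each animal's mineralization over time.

Have the macro pause before projecting, so that you can check for stained skin. Calcein labels breeding tubercle caps, which can go dark overnight and restain 7–14 days later, creating false trends that week-one subtraction cannot correct. Inspect a few fish from below and sideways, restaining after two weeks if no superficial discs or rows glow. If they glow, compare values with and without them. If the difference matters, first try marking the boundary in each stack's Orthogonal Views and masking the epidermis. Then project, and export the background-subtracted mean of a landmark-defined bone region.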